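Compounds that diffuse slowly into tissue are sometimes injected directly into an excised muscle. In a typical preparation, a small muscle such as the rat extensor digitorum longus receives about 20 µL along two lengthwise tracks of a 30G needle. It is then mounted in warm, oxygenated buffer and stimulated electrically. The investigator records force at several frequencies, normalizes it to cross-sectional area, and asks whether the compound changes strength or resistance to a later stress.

The design must allow for the needle itself, which removes about 30% of maximal specific force. Its share of the muscle's cross-section would suggest only a few percent. Saline at this volume adds no detectable loss.

Begin by multiplying the laboratory's uninjected force by 0.7 to forecast the vehicle group. Because this factor has a narrow evidence base, replace it with a pilot value from untreated, needle-only and vehicle muscles handled for equal times. The first should reach normal force, and the other two should agree. Judge the compound against vehicle, since even tolerated solutions can leave a little under two-thirds of uninjected force.

Test at 100–200 Hz, as an injured muscle may twitch normally. Standardize the number, length and direction of the tracks. When more force is needed, try reducing their number or length before the volume.

Express force after a stress as a fraction of each muscle's post-injection baseline, and give absolute specific force alongside it. Larger muscles, different needles and injections followed by recovery require their own estimates.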